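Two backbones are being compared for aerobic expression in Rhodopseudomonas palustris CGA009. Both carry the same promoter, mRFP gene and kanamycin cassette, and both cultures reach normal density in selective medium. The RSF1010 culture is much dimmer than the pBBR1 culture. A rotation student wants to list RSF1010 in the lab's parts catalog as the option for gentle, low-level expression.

Question 1. What would a quick catalog entry get wrong?

It would imply that each cell expresses a little, when most may have no plasmid. Kanamycin supports pBBR1-mRFP about as well as gentamicin does, but changing the origin to RSF1010, or the cargo to lacZ, can push maintenance below one copy per chromosome. Under gentamicin, expect RSF1010-mRFP to reach tens of copies.

Question 2. How can the student find out what is happening?

He should extract mid-exponential total DNA from each actual strain and quantify the marker and chromosomal dxs by qPCR, using standard curves with 90–110% efficiency. A marker-to-dxs ratio under one signals poor maintenance. Flow cytometry will reveal the dark fraction that the average conceals.

Question 3. How should he redo the comparison?

He should rebuild both plasmids for gentamicin at 300 µg/mL and remeasure copy number and fluorescence. He should also time wild-type arrest with each drug, then give survivors ten days on nonselective plates. Expect gentamicin to act faster and more permanently, though it is unproven that this explains its better maintenance.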